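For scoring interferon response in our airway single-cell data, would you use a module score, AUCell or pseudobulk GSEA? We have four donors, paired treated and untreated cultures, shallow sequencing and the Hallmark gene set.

I'd use pseudobulk GSEA, because summing counts offsets shallow sequencing and keeps donors as your replicates.

1. Sum raw counts by donor, condition and cell type, aiming for at least 30 cells each.
2. Filter low counts and fit edgeR or DESeq2 with `~ donor + treatment`.
3. Rank all tested genes by signed statistic and run fgsea with both Hallmark interferon sets. They overlap heavily, so they won't reliably distinguish interferon types.

Add a module score to see whether all cells respond or only a subset, checking that it doesn't just track depth. AUCell is useful when normalisation differs between datasets, but shallow cells give many tied ranks.

Annotate cell types without interferon-stimulated genes, or treated cells may form their own clusters and break your pairing.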